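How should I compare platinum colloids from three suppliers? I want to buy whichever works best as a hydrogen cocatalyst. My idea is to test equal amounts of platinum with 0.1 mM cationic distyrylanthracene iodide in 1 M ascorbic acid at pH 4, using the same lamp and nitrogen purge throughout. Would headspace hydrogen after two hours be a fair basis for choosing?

Yes, once you assemble the dye. In your proposed mixture it stays dissolved despite all that ascorbic acid, and only its aggregates are catalytic, so even good platinum would look dead. Put 25 µL of 1 M NaI into each vial per mL of final mixture. Mix rapidly, skip any annealing, and check for much stronger fluorescence under a UV lamp. Iodide might partly inhibit platinum, so hold its dose constant and treat the ranking as specific to this medium. Choose your supplier from the salted vials.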